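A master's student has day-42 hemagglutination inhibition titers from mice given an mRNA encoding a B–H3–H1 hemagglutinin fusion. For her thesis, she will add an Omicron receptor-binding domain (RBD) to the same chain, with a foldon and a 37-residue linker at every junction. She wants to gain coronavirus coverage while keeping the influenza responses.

Question 1. Where should the RBD go?

It belongs at the C-terminus, leaving B hemagglutinin directly behind the signal peptide.

Question 2. Wouldn't her foldons and linkers allow any order?

They would not. Repeated foldons are usable, but a domain preceding B can still reduce titers against B and sometimes the adjacent H3.

Question 3. How can she tell whether her design worked?

Because the rule has little testing behind it, she should immunize with both the extended and original fusions and compare titers for all three strains.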